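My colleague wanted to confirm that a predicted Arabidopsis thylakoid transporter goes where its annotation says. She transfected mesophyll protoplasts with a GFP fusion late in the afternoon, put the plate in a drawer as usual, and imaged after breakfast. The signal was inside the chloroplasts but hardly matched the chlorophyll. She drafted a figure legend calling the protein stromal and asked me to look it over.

Repeat the transfection with half the cells under growth lights and half in darkness, both for 12 hours at 22 °C. Use donors raised on a reversed cycle, making the overnight incubation their daytime. In that drawer, the transporter could have entered chloroplasts without ever reaching thylakoids. This behavior is established for just one overexpressed protein, so let the two plates decide. Should the fusion follow chlorophyll only in light, while a soluble stromal marker remains separate, the legend should say thylakoid-associated. Should the plates agree, either will serve.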